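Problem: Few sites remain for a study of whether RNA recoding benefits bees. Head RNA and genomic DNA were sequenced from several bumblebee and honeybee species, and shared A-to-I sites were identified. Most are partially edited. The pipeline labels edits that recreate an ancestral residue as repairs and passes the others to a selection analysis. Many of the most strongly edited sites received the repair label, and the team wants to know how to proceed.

The repair label was assigned from ancestry alone, although these partially edited sites yield two proteins. Ancestry shows that G was once acceptable, which a useful mixture requires just as repair does. The retained sites may also now prefer G. Undoing this filter is the most important fix. Then test what should happen if every site simply favoured one base.

1. Choose an ancestor and one descendant bee. Call ancestral editing from two other species, at least one descended from that ancestor, and average their levels. Leave the tested bee out of these calls and of conservation filtering, since a change to G erases editing.

2. Count recoding and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw).

3. Assume weak sites favour A and stronger unwanted editing is purged at least as well. At most NA = S × Nw/Sw strong sites favour A, leaving at least NG = N − NA favouring G.

4. Measure the path's background nonsynonymous and synonymous A-to-G rates, RN and RS, at ancestral adenosines retained in two other species.

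5. Compare observed replacements at strong recoding sites with NA × RN + NG × RS.

6. Repeatedly draw all editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the fraction of totals no greater than the observation.

7. Given a deficit, estimate the adaptive fraction by removing a never-substituting share of N until the simulated median matches.

Repeat for other paths, remembering that overlapping ones are not independent. Cephalopod results differ between labs and establish nothing about bees, so vary species sampling and the ancestral editing rule separately. Also try other trees, thresholds and background rates from edited genes, over 200 bases from recoding sites. Small site sets and short branches lack power, so a nonsignificant result does not demonstrate repair. A deficit supports adaptation only for the group.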